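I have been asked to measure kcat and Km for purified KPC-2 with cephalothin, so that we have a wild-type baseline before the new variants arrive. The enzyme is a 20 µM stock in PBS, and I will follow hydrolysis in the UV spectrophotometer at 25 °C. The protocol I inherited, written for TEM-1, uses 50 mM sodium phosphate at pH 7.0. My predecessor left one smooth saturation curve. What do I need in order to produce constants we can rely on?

Most people would repeat the inherited protocol in triplicate and accept a good fit. That works for TEM-1, which barely responds to phosphate, but phosphate competitively inhibits KPC-2 with a Ki near 7 mM. Since Km,app = Km × (1 + [phosphate]/Ki), I should expect a Km up to about eightfold too high, a correspondingly low kcat/Km and a nearly normal kcat. The curve would stay hyperbolic, so my predecessor's smooth data cannot reassure me.

Changing the buffer matters most, so I will start there.

1. For 500 mL, I will dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, and adjust to pH 7.0 with NaOH at 25 °C. That gives 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. I will keep the HEPES dilute because it also raises Km when concentrated.
2. My stock contains phosphate, so I will dilute it in the new buffer. Carryover below 0.5 mM in the cuvette predicts less than 10% bias.
3. To check for interference, I will prepare HEPES and phosphate separately at 10, 25, 50 and 100 mM, all at pH 7.0.
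4. Salt itself changes rates, so I will calculate I = ½Σcz² from each ion's concentration and charge, counterions included, and add NaCl until all the solutions match.
5. I will collect triplicate saturation curves in each solution.
6. For each buffer, I will fit all the curves together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration, and compare that with mixed inhibition by an extra-sum-of-squares F-test.
7. I will also inspect the separate fits. A climbing Km with steady kcat indicates competition, and my working concentration must sit well below Ki.

I will report the buffer, its concentration and the salt with my constants. The variants will need their own checks, because I cannot assume they share the wild type's sensitivity.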